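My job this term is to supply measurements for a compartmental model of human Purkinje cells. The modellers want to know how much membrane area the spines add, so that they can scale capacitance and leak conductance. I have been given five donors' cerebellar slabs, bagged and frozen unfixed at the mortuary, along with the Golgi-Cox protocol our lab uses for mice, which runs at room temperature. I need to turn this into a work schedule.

The area correction rests on spine density, so any spines I lose in the jar become an error in the model. These slabs have never seen fixative. Once thawed and warm, they will start digesting themselves, probably ahead of the incoming stain. With the mouse protocol I could lose roughly three quarters of the visible neurons and undercount spines on the remainder. Sparse staining would tempt me to add heat, which would make things worse. What I need above all is a month near 0 °C.

The day before starting, I will mix mercuric chloride, potassium dichromate and potassium chromate at 1% each in the hood, and chill the solution. Silver nitrate is no alternative, as it mainly marks vessels in the cold.

On day 0, I will thaw the slabs barely enough to trim them to 3 mm and immerse them immediately, along with spares. The sealed jars will sit in ice water under a lightproof lid. I need a rota for the ice, with the 4 °C refrigerator as second best.

Fresh, chilled solution goes in on days 1, 8, 15, 22 and 28. The tissue comes out on day 30 and spends three days in 30% sucrose before cryosectioning. I must not finish early just because cell bodies look plentiful, since spines and branches fill later.

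On 100 µm sections from the spares, I will count somata per field, spines per 100 µm and Sholl intersections, judging completion by spines and branching. Nobody perfused these brains, so I must avoid tracing vessels.

The modellers should know that cold favours proximal detail and may leave distal dendrites unfilled, so my tracings could understate total length. The evidence for this approach also rests on few replicates. I will stain one warmer piece from the same donor, region and depth to check both the gain in spines and the loss of reach before handing over numbers.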